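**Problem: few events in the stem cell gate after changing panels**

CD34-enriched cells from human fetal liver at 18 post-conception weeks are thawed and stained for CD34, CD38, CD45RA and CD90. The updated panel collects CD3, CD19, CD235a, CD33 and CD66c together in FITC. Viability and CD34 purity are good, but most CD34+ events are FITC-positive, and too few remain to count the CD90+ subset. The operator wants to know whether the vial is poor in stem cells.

**Likely cause:** The FITC gate may be removing them. Postnatal marrow suggests that CD66c should label a small granulocyte-committed tail. In second-trimester liver, however, CD66c and CD33 each label a large share of CD34+ cells, possibly most. Thawing another vial will not correct the gate.

**Remedy:**

1. Take both antibodies out of the pool, and run a pilot with every lineage marker in a separate channel. Keep CD34, CD38, CD45RA and CD90, and add CD49f, plus CD201 and GPI-80 if possible.
2. Block Fc receptors and set boundaries with fluorescence-minus-one controls on fetal cells, since their main peak may be positive. Stain adult blood mononuclear cells as an intensity reference.
3. Apply asinh(x/cofactor), with a cofactor that leaves background as one peak. Build a shared UMAP from equal numbers of live singlets per sample, and confirm that fetal clusters include several donors.
4. Display each lineage marker over the CD34+CD38−CD45RA− region, especially where stem markers coincide. Verify the overlap on ordinary plots for each donor, reporting intensity as well as percentage for continuous staining.
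5. For each exclusion gate, divide the phenotypic stem cells it removes by all phenotypic stem cells. This is the deciding number. Leave CD66c and CD33 out of dump channels and depletion kits unless it is negligible.
6. Plan the repeat around the smallest gate: starting cells = desired events ÷ (gate frequency × viability × CD34 purity × recovery). Measure any double-negative frequency directly, because the markers may be correlated.

**If the staining still looks wrong:** Check titration and compensation or unmixing, then try another clone.

**Limits:** The evidence for this pattern is limited and qualitative, so your pilot must supply the percentages. Only sorting and functional tests can show whether positive cells are committed or can engraft.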